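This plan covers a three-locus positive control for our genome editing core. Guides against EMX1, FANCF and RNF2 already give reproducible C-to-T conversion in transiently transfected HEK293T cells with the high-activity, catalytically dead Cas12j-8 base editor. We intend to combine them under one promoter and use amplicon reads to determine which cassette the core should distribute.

A rushed assessment would rule out a plain array because Cas12j needs functional RuvC to process one in vitro. In these cells, plain arrays can rival single guides, and editing does not appear to require a 3′ HDV ribozyme. We will therefore start with U6, three repeat-spacer pairs and a terminator. As supporting evidence is sparse, we will calculate per-base editing ratios against separate and mixed guides at constant editor and total guide DNA. Matching the mixture within replicate variation earns release. Only a shortfall against it justifies trying processing elements.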